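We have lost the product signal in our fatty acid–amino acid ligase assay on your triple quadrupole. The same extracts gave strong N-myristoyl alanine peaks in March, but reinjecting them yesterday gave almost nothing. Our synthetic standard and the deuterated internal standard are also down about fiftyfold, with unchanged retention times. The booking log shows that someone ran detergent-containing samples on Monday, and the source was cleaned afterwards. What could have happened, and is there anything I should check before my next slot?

This is almost certainly lost instrument sensitivity, since both standards fell too and retention is unchanged. Please ask us to check these before your slot:

- The source may have been reassembled with a misaligned probe, poor seal or partly blocked inlet, or its settings changed. We should compare it with your March method and run the tuning solution.
- Detergent may remain in the LC and suppress ionisation. A full-scan blank often shows peaks 44 Da apart, calling for flushing and fresh solvents.
- Contamination may have reached the ion optics, requiring deeper cleaning.

Infusing fresh standard directly is the quickest test, as a weak signal implicates the spectrometer and a normal one the LC. Keep your extracts frozen until the standard recovers, because they are probably fine.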